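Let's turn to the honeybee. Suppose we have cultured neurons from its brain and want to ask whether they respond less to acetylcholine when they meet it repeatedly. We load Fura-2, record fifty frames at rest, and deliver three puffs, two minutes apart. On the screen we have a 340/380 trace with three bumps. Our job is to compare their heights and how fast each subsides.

Your instinct will be to draw a horizontal line through the resting values and measure from there. Surely dividing one wavelength by the other takes care of fading? It does only if both fade at the same rate. Otherwise the resting ratio follows an exponential whose rate is the difference between the two. If it slides downward, your third bump looks smaller even when the neuron responded identically, and you announce desensitisation.

So we estimate that slide. Average over the neurons, take just the fifty frames before the first puff, and fit D(t) = a·exp(−bt). Allow either sign for b, since ratios can creep upward too. Carry the curve forward, and multiply each neuron's trace by D(0)/D(t). Now you may subtract baselines and measure heights and decays.

Why not pin the curve to the last frames as well? Because calcium often hasn't come back down, and you would erase part of the response. Test your projection on neurons that never responded. After correction, their traces should be horizontal all the way across.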